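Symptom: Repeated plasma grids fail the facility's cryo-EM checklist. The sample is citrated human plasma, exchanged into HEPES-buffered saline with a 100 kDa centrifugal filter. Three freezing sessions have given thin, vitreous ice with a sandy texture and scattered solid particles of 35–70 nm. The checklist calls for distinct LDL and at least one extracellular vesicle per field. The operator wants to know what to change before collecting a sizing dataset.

Cause: These images arise when retained plasma proteins lie above and below the particles in the ice. Buffer exchange at 100 kDa leaves fibrinogen, immunoglobulins and residual albumin. Their combined texture drowns out LDL despite its abundance, whereas VLDL is big enough to remain recognizable.

Action: Change the checklist, since refreezing the same material is unlikely to help.

1. Pass grids with thin vitreous ice and recognizable VLDL, meaning solid spheres of about 30–80 nm with no bilayer. Sandy texture is expected.
2. Drop the LDL requirement, and log any 18–25 nm candidates as putative.
3. Drop the vesicle requirement, because small vesicles turn up only occasionally. Use pilot counts to decide how many images to collect.

If VLDL or vesicles need a cleaner field, run the plasma through a 35 nm size exclusion column, accepting the loss of much LDL and HDL. If LDL diameters are essential, trial a separate density isolation or request NMR.

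Verification: The proportion of LDL hidden has not been established. Spike purified LDL into the sample and compare its visibility with a matched amount in buffer.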